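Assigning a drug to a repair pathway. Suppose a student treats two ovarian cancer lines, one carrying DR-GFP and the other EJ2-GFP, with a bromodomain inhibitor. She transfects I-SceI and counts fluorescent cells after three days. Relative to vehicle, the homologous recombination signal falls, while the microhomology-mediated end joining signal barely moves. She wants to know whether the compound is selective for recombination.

A flat signal can conceal inhibition, because a drug may generate GFP without the nuclease while suppressing real repair. Replication merely reproduces this error. She should first treat both lines with drug and vehicle, omitting I-SceI but keeping dose and timing identical. If background holds steady, her comparison stands. If it climbs appreciably against the nuclease-induced signal, the result is confounded, and subtraction gives only a rough correction. Before claiming selectivity, she should then remeasure with pre-cut, non-replicating reporter plasmids, normalized to intact plasmids under each treatment. These provide supporting evidence, though not proof, about chromosomal repair.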